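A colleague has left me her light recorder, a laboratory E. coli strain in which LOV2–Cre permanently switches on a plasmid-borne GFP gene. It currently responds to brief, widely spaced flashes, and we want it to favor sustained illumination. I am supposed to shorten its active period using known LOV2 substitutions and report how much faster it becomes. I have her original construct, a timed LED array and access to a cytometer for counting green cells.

It would be easy to make one substitution and quote its published speedup. But these changes often break the switch, perhaps by loosening the dark fold that holds the Jα helix. I should plan for a recorder that writes in darkness, accumulating green cells from transformation onward. The evidence is from just one fusion and other groups report mixed outcomes, so my unlit cultures are the real test.

First, I will construct several variants and grow each next to the original for equal times, with and without light. Any that leak or fail to respond get dropped before I spend time on rates.

Second, I will fix the temperature, since warming can change recombination severalfold, and find the ceiling with a long exposure. Plasmid loss may keep it below 100%. My table will show the dark fraction in one column and induction, (light − dark)/(ceiling − dark), in another.

Third, I will cross periods of 10 and 60 seconds with illuminated fractions from 10% to 50%. Quicker reversion shows up as a shortfall with long gaps that disappears with short ones. A feeble enzyme falls short throughout.

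Fourth, I will fit dp/dt = kon(1 − p) − koff·p for the active fraction p, with kon proportional to intensity and near one per second in bright light. Assuming saturated DNA sites, the recombination rate is R = R0·Σ C(4,j)·p^j·(1 − p)^(4−j), summed from j = x to 4, where x is the number of active subunits required. Induction is then 1 − exp(−∫R dt). I will fit koff and R0 for each variant, remembering that this model makes no allowance for leak.

Finally, I will repeat the fit for x from one to four and confirm that the original deactivates in tens of seconds. Absolute koff depends strongly on x, so I will report ratios to the original. A roughly twofold gain would be unsurprising even from a substitution that speeds isolated LOV2 tenfold.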